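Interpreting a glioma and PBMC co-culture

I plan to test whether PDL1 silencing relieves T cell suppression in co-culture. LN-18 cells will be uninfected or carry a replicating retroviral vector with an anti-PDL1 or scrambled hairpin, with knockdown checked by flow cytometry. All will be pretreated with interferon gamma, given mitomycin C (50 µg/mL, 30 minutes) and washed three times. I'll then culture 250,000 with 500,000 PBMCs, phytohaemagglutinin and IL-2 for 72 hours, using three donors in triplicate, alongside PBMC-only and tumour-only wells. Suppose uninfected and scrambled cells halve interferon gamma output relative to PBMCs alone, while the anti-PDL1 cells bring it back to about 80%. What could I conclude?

Think of what an LN-18 cell goes through here. Interferon gamma raises its PDL1, along with MHC and possibly the tryptophan-degrading enzyme IDO. Mitomycin then crosslinks its DNA and stops it dividing, but it continues making proteins and hairpin. After washing, its interferon signal starts to fade, but within roughly a day the PHA-stimulated lymphocytes supply more while upregulating their own PD-1. The PDL1 difference should therefore still be present when it matters.

Could the pretreatment account for your result? Its other effects may well contribute to suppression, but all three tumour groups receive it. To mimic rescue, those effects would have to be substantially weaker specifically with the anti-PDL1 hairpin. That would require something like a strong off-target effect, which is possible with one hairpin but much less likely than the confirmed knockdown being responsible. Priming also resembles what a tumour cell experiences beside activated T cells, so it is a reasonable setting for the question.

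From the T cell's side, I also wondered about mitomycin leaking from the tumour cells or virus arriving from them. Three washes should leave little drug, and any residue is shared across the tumour groups. MLV needs dividing cells, so it could only start establishing infection a day or two in, leaving little time to silence PDL1 in many lymphocytes. Matching suppression by scrambled and uninfected cells also argues against an effect of infection itself.

With knockdown confirmed and negligible interferon gamma in the tumour-only wells, you could conclude that PDL1 silencing partly relieves suppression of PBMC interferon gamma output by primed LN-18 cells. Going from 50% to 80% recovers about 60% of the lost output, and the remainder could reflect residual PDL1 or other suppressive pathways. That supports your hypothesis in this mitogen-driven assay, although it doesn't measure tumour-specific killing.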